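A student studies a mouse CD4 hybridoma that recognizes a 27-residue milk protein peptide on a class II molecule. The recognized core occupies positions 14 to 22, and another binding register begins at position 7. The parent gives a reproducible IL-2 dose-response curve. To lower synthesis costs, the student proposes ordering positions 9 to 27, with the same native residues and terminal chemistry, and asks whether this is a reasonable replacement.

What would a hasty rejection of this proposal get wrong?

It would assume that removing another register's anchor necessarily sacrifices the recognized core's nearby flank.

When does that problem arise, and does it here?

It arises when trimming or glycine replacement removes native residues within four positions before the core, which can reduce potency severalfold. Here those are positions 10 to 13, and all remain.

What should the student do?

The student should order positions 9 to 27 as planned and routinely confirm that EC50 and maximal response match the parent's.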